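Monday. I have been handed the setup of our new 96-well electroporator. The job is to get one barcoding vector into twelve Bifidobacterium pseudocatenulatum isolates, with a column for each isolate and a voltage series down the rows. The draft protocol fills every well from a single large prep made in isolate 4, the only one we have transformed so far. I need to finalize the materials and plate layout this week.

One stock is convenient, but this one carries isolate 4's methylation. The other eleven may have quite different restriction systems, and using a plate in place of cuvettes changes nothing about that. I am tempted to think that some methylation must beat none, yet a mismatched pattern can do worse, presumably by giving methylation-dependent nucleases something to cut. I could end up blaming the instrument for blank columns.

So I will check the vector in our cloning strain, move it into dam⁻ dcm⁻ E. coli, and make the shared stock there. Isolate 4's prep is a known match only for isolate 4. I have no restriction-deficient derivatives or methylomes to justify anything else.

I cannot predict which isolates would suffer, as little is known about how widespread this is. I will start with one voltage and allot seven wells per column: three with unmethylated DNA, three with the same mass from isolate 4, and one without DNA. Each column gets one cell batch. I will score colonies ÷ (µg × fraction plated), switch sources only where isolate 4 wins, and then tune voltage.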